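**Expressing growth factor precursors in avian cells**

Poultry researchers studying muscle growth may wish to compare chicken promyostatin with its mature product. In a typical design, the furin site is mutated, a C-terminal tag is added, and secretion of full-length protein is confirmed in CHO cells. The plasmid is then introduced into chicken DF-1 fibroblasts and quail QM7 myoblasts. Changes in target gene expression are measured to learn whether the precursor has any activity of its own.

Resistance to cleavage must be established for every host, because a new line may cut at sites that the first ignored. Human GDF15 R193A, for example, is still processed in Caco-2. Whether myostatin behaves similarly has to be tested.

Begin by marking all arginine pairs separated by two residues, in both the propeptide and the mature region. Estimate the fragments at 0.11 kDa per residue, adding tags and glycans, and note which retain the epitope.

The essential step is to blot reduced conditioned medium from DF-1, QM7 and CHO cells, each given empty vector, wild type or mutant. Lysates may conceal processing. Express mature signal as a share of mature plus precursor signal, and compare constructs within each host. Matrix retention of precursor can exaggerate this share.

Where cleavage survives, try convertase and metalloproteinase inhibitors individually, then mutate the suspected second site and confirm secretion. Interpret gene expression as a precursor effect only when mature protein is negligible, and otherwise switch host or construct.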